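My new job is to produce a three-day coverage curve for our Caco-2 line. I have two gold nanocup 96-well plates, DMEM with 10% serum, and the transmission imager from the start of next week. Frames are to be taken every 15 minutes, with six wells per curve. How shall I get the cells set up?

This readout depends on nearness to a surface. With measurements of that sort, material counts only once it is inside the sensing zone, however much the vessel holds. A rounded cell barely touches the gold, so weak spreading or a thin seeding would give me a faint curve that I might mistake for slow growth.

I shouldn't count on serum alone, then. Positively charged polyethyleneimine (PEI) can beat bare gold, collagen IV and poly-L-lysine for both attachment and signal. Labs disagree about this, so my first plate will compare coatings and titrate PEI and cell number.

My starting recipe is 50 µL of 100 µg/mL PEI per well, blanks too, for two hours at 37°C. Two sterile water washes will remove the toxic free polymer. After a baseline in warm medium, I'll seed 20,000 cells per well, as 10,000 risks a sparse signal.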